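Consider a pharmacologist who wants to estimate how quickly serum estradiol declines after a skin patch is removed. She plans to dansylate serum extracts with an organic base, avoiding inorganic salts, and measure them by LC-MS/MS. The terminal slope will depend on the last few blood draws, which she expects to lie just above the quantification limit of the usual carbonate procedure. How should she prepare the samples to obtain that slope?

Keeping the late points depends on the base. DMAP, the obvious candidate, sacrifices about a third of the carbonate signal with dansyl chloride, and over half with pyridine-3-sulfonyl chloride. At unchanged noise, her quantification limit would rise by about half, cutting off the curve's tail even with an isotopic internal standard. Quinuclidine roughly equals carbonate on standards and also works for dansylating serum extracts, with the usual dansyl background and interferences. She should therefore use quinuclidine in acetonitrile, heat for 15 minutes at 60 °C, and fit the slope to the quantifiable points.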